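A biochemist naturally assumes that when a fluorescent probe tumbles more slowly, it has caught its target. But even a clear, centrifuged cell extract contains DNA and RNA, and these raise the reading with no target present, probably by making the solution more viscous. An irrelevant probe reveals the offset.

Notice what is general here. The instrument reports an effect without reporting its source, so you need a measurement in which the interesting source cannot operate.

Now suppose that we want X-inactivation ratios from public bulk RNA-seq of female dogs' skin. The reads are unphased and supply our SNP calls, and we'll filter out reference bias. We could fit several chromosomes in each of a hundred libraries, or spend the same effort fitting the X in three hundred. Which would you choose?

The larger survey rests on one signal with one assumed explanation. If anything else produces that signal, the samples containing most of it become our star examples, however many we collect. Unequal X alleles are our slow tumbling, and skew is our binding. In place of stray nucleic acids we have imbalance unrelated to inactivation, which some public dog libraries carry, possibly from mixed material. We would overstate both their skew and the variation among dogs.

So take the hundred. Even a sharply estimated imbalance over the entire X is insufficient evidence of skew. Autosomes, which don't undergo X-inactivation, provide our irrelevant probe, although we use them to reject samples and subtract nothing. In each library, analyse the two closest in size to the X with the identical pipeline. If either returns a folded estimate of at least 0.60, set that library aside, even when the other looks balanced.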